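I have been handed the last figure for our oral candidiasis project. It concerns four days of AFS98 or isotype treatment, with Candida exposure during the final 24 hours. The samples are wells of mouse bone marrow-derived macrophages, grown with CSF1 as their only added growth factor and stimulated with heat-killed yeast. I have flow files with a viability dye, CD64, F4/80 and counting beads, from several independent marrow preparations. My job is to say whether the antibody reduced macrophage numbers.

My first question is whether fewer CD64⁺ cells would really mean fewer macrophages. I would doubt that in an acutely infected tongue. There, a blockade of this length removes Langerin⁺ dendritic cells, which happen to be CD64-high, while the Langerin⁻ macrophage-like population stays about as large as in controls. I would need to separate the two before naming what had gone.

These cells, though, were grown from marrow in CSF1. The wells contain no tongue epithelium with its resident Langerin⁺ cells, and no circulation to bring in replacements. CD64 and F4/80 are suitable markers for such cultures, so I can use the ordinary analysis.

I will gate live, single CD64⁺F4/80⁺ cells and calculate cells per well as cell events divided by bead events, multiplied by the beads added to that well's whole harvest. Then I will divide each antibody count by the isotype count from the same marrow preparation, treating preparations as my replicates. If the ratios are consistently below one, I will report that AFS98 reduced macrophage numbers in culture.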